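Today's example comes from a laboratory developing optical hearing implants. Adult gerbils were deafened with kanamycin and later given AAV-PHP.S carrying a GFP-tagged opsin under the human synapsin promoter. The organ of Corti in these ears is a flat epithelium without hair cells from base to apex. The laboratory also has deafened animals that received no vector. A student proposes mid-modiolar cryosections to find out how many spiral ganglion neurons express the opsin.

Should we let her go ahead? Think about when that plane would let us down. With this capsid and promoter, inner hair cells can express the transgene alongside the neurons. A thin section through the modiolus catches only a few of them, so it gives poor evidence that they are negative. In an ear with a hair cell row, you would cut slices of about 220 µm perpendicular to the modiolus and inspect the row along its length.

But these ears have no hair cells in any turn. There is no row to overlook, and her sections show the ganglion well at base, middle and apex. Her plan is right.

So she fixes the cochleae, decalcifies them in EDTA, cryoprotects them in sucrose and freezes them with the modiolus parallel to the cutting plane. She collects sections through the centre, spaced widely enough that no neuron is counted twice. She blocks, stains for parvalbumin and GFP, adds the secondaries and images each turn with the same settings. The ears without vector tell her what background looks like. Then, with the slides coded, she outlines Rosenthal's canal, counts all the neurons and the positive ones, and divides each count by the area sampled.

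What does she report? Positive density over total density gives the fraction of survivors that express the opsin. Total density over control density gives survival. Positive density over control density gives yield. She needs all three, since a depleted ganglion can be brightly labelled and still offer few neurons to stimulate. Her controls are the deafened animals without vector, which lets her separate the cost of delivery from the cost of deafening.

If she later wants to know about glia, she will need another marker. For today's question, she can book the cryostat.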